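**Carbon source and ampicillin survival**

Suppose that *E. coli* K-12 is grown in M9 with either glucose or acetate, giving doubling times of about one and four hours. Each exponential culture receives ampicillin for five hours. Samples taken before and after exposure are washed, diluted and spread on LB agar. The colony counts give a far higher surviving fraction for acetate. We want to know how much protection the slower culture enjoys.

Answering this requires a count made in each culture's own liquid medium. Ampicillin can leave wall-damaged cells that recover in that medium but die on rich agar. Plates may undercount a fast culture's survivors by tens of times while counting a slow culture almost correctly. The error then remains in the ratio, and a few-fold protection can look like a hundredfold or more.

Repeat the exposure and find the most probable number (MPN) of viable cells.

1. Wash out the drug and restore the original volume, using antibiotic-free M9-glucose for glucose cells and M9-acetate for acetate cells.
2. In the same medium, prepare at least three tenfold series, passing 50 µL into 450 µL, far enough that the final wells stay sterile. Discard 50 µL from the last well.
3. Incubate at the growth temperature, limiting evaporation, until no more wells become turbid. Allow several hours of lag plus 28 doublings, or about five days for acetate.
4. Consult an MPN table or solve Σ[pᵢvᵢ/(1 − exp(−λvᵢ))] = Σnᵢvᵢ for λ, the viable cells per mL. At dilution i, pᵢ of nᵢ wells grow, each retaining vᵢ mL of original sample.
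5. Divide by a pretreatment MPN, then divide acetate survival by glucose survival.
6. Plate the same suspensions and calculate MPN divided by the plate count for each condition. Expect about one before treatment. A higher value afterward reveals missed survivors, and if conditions differ in this value, report the effect from MPN.

With n wells per dilution, the standard error of log₁₀ MPN is about 0.58/√n. Three wells give 95% limits of roughly fivefold either way, so modest effects need more wells and independent cultures. Where possible, confirm regrowth by imaging after washout.

Evidence for the size of the loss is narrow, and the roles of agar and rich nutrients have not been separated. Apply no standard correction, and keep using plates wherever step 6 supports them.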